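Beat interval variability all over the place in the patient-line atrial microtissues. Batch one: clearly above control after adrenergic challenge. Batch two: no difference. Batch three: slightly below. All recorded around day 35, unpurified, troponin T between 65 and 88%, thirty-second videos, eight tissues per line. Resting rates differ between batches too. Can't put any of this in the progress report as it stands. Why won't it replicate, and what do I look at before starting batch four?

Most likely, differences in cell composition and maturity between batches outweigh any genotype effect, and thirty-second videos add considerable noise. Spontaneous variability reflects whichever cells are pacing the tissue, and rises as beating slows, so your different resting rates could explain even the reversal. There may also be no true difference.

Before batch four, check these in order:

- Plot variability against mean beat interval for every tissue, marked by line and batch. If everything follows one curve, rate explains the result. Include interval as a covariate, since the coefficient of variation only partly corrects for it.
- Compare the patient and control troponin T percentages within each batch. If the gap tracks the result, suspect composition. Troponin T cannot distinguish atrial, ventricular and nodal cells, so check leftover material for NR2F2, MYL2 and SHOX2.
- Analyse the two halves of each video separately. Poor agreement means that the recordings are too short or still drifting. Inspect batch one's traces for missed beats or one or two tissues driving the effect.
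- Look for trends with recording order, time since feeding and time after drug, which would point to handling or temperature.

For batch four, differentiate the lines side by side with identical retinoic acid timing and fresh aliquots. Purify, or set a threshold such as 80% troponin T, and match the final myocyte fraction. Equilibrate for 15 minutes at 37°C, then record three to five minutes before challenge and again at a fixed time afterwards. Eight tissues per line is reasonable, but plan on at least three differentiations, because those are your replicates, ideally with an isogenic control.

If it still wanders, pace at 2 to 3 Hz and count extra beats after stopping, or measure action potential duration at a fixed rate. Both bear more directly on atrial arrhythmia.

For the report, you can show all three batches and say that the model is established, no consistent difference has emerged, and you are standardising composition and recording.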